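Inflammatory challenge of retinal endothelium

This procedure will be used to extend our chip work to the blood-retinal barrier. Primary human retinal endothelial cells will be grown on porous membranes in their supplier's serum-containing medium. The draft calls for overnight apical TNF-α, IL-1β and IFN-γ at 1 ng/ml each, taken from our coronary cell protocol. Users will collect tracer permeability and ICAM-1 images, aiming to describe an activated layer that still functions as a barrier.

1. Run 0, 1, 10, 25, 50 and 100 pg/ml each beside the draft dose, with medium, duration and dosing side unchanged. Borrowed doses can destroy a layer. Brain endothelium from one iPSC line, on static serum-free chips, activates with some leak at 10 pg/ml, usually loses its barrier at 25, and sheds cells at 50 to 100. Retinal cells in serum may behave differently, which this series will reveal.
2. View every chip live under phase contrast, and log those too damaged to assay. Leaving them out would understate the harm.
3. Apply lucifer yellow for an hour, since appearance alone misses some leaks. Remove the membrane's contribution with 1/Pe = 1/Ps − 1/Pm, where Pe, Ps and Pm are the permeabilities of the cells, the whole assembly and a coated blank.
4. Judge permeability and ICAM-1 against untreated chips from the same run, because baselines vary.
5. Choose a dose that raises ICAM-1 with full coverage and acceptable leak. Consider 10 pg/ml first, and move upward only if the layer is tight but insufficiently activated.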